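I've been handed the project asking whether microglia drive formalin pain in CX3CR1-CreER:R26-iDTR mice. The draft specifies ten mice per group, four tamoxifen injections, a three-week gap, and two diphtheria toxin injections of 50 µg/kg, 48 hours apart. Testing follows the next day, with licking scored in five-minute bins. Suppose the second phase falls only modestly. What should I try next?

Before chasing a bigger effect, I should ask whose effect it is. I'm letting one promoter define everything that gets eliminated. Identity markers tend to turn up on cells outside the original survey, and those cells disappear under the target's name. People counting tumour cells in blood meet this when they discard everything bearing the leukocyte marker CD45. Some tumour cells have it too, probably from leukocyte vesicles, and go out with the rest.

What else along my pain pathway has CX3CR1? Macrophages in the dorsal root ganglia do, and they can promote pain. Even a modest reduction might therefore overstate what microglia do. More toxin or more mice wouldn't tell the two apart.

The gap after tamoxifen protects monocytes and skin macrophages, but the ganglion residents still die, so day 1 is probably confounded. I'll keep the doses and move formalin to day 3 after the last injection. Ganglion counts are back by then, with spinal microglia still largely gone. That may not enlarge the effect, but it should make it easier to attribute.

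The timing evidence is thin, and an intact first phase with a smaller second won't reassure me, since removing macrophages can do that too. I'll stain cord, lumbar ganglia and paw skin from the mice I test, looking for low spinal counts and near-control counts elsewhere.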